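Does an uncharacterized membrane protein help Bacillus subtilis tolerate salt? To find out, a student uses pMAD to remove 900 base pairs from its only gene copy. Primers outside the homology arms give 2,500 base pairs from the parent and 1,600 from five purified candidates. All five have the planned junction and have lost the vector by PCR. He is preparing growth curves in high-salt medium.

Consider two genomes that could emerge from this construction. In one, the 900 bases have vanished. In the other, they have left their original position, but a copy has lodged elsewhere. The second outcome can occur despite a single-copy parent, although it is only briefly documented and its frequency is unknown.

Flanking PCR measures the distance between two sites, so both genomes give 2,500 − 900 = 1,600 base pairs. Both have the same junction, and both can lack the backbone. Yet the second might express the protein and make it appear irrelevant to salt tolerance.

The genomes differ in whether those 900 bases exist anywhere. It follows that he should place both primers within them, in sequence unique to this gene. Only the second genome will yield a product.

A failed reaction also yields nothing, so he must amplify the parent with this pair and an unrelated locus from each candidate. A template-free tube checks contamination. Growth curves can begin with negative clones whose controls work. Positives are restreaked, retested on new DNA, and dropped if still positive.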